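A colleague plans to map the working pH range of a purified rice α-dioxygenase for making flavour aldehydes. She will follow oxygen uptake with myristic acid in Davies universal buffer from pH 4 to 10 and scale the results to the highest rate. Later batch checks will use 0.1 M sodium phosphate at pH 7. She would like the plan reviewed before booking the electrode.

Each point on a pH profile comes from enzyme, substrate and buffer acting together, so the buffer's ingredients can shape the curve. The purified cyanobacterial α-dioxygenases CalDOX and LepDOX are much less active in 0.1 M phosphate than in acetate or Tris at equal pH. In Davies buffer, their broad pH 6–9 plateau gives way to activity at pH 7 alone, roughly tenfold below that in Tris. Scaling cannot repair this, because it cancels only a loss that is proportionally equal at every pH.

It isn't established that the rice enzyme responds in the same way, so the revised plan starts with a direct check.

First, she should measure initial rates side by side in her phosphate buffer and 0.1 M Tris–HCl, both at pH 7, changing nothing else. A clearly lower rate in phosphate shows that buffer choice matters in her assay.

Second, she should build the profile with sodium acetate at pH 4–6, Tris–HCl at pH 7–9 and glycine–NaOH at pH 9–10, all at 0.1 M. The reaction pH needs verifying, especially in acetate at 6 and Tris at 7, which buffer weakly.

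Third, she should fix the enzyme amount and other conditions, using 25 °C, 2 mM myristic acid and 1% (v/v) Triton X-100. Low activity at pH 4–5 would be unsurprising. Protonated fatty acids are less soluble, so the curve reflects the substrate as well as the protein.

Finally, she should plot each buffer as a distinct series. Any gap between Tris and glycine at the same measured pH is a buffer effect and belongs in the figure.

She should book the electrode for this revised series and make Tris–HCl at pH 7 her default for batch checks.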